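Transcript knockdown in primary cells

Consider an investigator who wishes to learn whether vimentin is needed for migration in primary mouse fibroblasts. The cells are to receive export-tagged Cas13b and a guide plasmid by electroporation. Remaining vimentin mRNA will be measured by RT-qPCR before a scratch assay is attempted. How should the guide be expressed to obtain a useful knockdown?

Knockdown readings reflect how much guide-loaded enzyme reaches the transcript. In transiently transfected human lines, customary U6 guides serve cytosolic Cas13b less well than U1 guides, possibly through nuclear retention. Primary mouse cells lie outside that evidence, so compare both. Build a human U1 cassette with +1 adenosine, the guide replacing the snRNA body, no Sm site or stem-loop 4, and the native downstream region and 3′ box. Test one spacer at equal doses, in replicate, giving each promoter its own non-targeting control. If both fail, check spacer and protein expression. Otherwise adopt U1 if it wins, and keep U6 if it does at least as well.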